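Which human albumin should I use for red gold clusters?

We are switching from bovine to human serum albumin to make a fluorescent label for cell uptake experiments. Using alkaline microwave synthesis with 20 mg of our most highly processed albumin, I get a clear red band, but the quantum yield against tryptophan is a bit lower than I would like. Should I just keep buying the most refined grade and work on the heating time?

Best answer: Check whether "refined" means high protein purity, fatty acid removal, or both. With bovine albumin, purity helps most, whereas defatting slightly dims the clusters. The best grade to use as supplied is therefore ≥98% and not defatted. Defatted protein does unfold more readily, but alkali and heat unfold both forms to a similar extent anyway.

If yours is pure and defatted, keep it. Giving defatted bovine albumin six palmitic acid molecules per protein raises the yield by around a quarter, even when the clusters have just formed. That is not established for human albumin, so test it:

1. Dissolve palmitic acid in ethanol at 15 mg/mL.
2. Calculate the dose as 6 × protein mass × 256/66,400. The two albumins have nearly the same molar mass.
3. Halve a fresh 20 mg batch. Add 15.4 µL of stock to one half and 15.4 µL of ethanol to the other.
4. Dilute both and measure them on the same day with 280 nm excitation. Compare integrated red emission divided by absorbance, leaving out the protein's own fluorescence.

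If it helps, confirm the trend with one and two equivalents.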